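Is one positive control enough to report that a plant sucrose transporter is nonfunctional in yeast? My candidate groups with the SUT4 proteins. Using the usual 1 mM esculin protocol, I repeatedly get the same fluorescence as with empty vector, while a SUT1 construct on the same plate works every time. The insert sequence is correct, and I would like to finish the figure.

No, because your control only shows that the assay detects high-affinity transport. SUT4 proteins tend to have low affinity, and 1 mM can hide their activity completely. Rate scales as S/(Km + S) for substrate concentration S, so an example Km of 8 mM leaves you at about a tenth of a maximum that may already be small.

Go up to 8 mM esculin in 25 mM citrate, pH 5. Shake for an hour at 30 °C, wash twice, and read fluorescence per OD600 at 367 nm excitation and 454 nm emission. That concentration suits potato SUT4 on slim evidence, and reports from other groups are mixed. Check yours across 1, 2, 4 and 8 mM, fully dissolved, each with its own vector control.

If a reproducible gap appears, include 20 mM sucrose during uptake. A partial drop, clearly larger than with glucose or sorbitol, supports specific transport. If no gap appears, poor surface targeting or rejection of esculin remains possible, so use radiolabelled sucrose before making your claim.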